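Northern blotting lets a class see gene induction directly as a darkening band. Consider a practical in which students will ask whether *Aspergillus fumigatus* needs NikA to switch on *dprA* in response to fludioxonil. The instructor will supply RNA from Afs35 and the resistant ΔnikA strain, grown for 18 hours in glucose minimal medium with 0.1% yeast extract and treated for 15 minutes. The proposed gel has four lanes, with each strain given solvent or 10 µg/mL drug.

The gel needs eight lanes: solvent, 0.1, 1 and 10 µg/mL for each strain. At 10 µg/mL, ΔnikA still induces *dprA*, although incompletely. Students with only four lanes could see induction in both strains and decide that NikA matters little. At 0.1 and 1 µg/mL, wild type induces the gene and the mutant does not. The difference lies in the RNA itself, so changing the detection method will not remove it.

Run all the samples on one membrane, use an unsaturated exposure, and correct each band for loading. Compare every treated lane with the same strain's solvent lane and with untreated wild type. Confirm that wild type responds at each dose used for the conclusion, because two silent strains reveal nothing about the sensor.

The mutant's high-dose response has no settled explanation. It might reflect a second input, or a single response that is slower or less sensitive without NikA. Later harvests can reveal a delay.

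When the mutant responds only at 10 µg/mL, report that response, and base the verdict on the lower doses that induce wild type.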